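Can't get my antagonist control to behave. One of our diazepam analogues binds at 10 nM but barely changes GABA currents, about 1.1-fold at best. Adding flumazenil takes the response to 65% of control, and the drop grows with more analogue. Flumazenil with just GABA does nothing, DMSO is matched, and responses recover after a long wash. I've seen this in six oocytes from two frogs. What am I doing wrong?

Probably nothing. My best bet is that your analogue has two opposing actions: potentiation through the benzodiazepine site and inhibition through a second site. Flumazenil removes only the potentiation, exposing the inhibition. That explains why the drop grows with more analogue, whereas a silent ligand acting at one site would simply return to control. If the effects multiply, 1.1 divided by 0.65 suggests about 1.7-fold hidden potentiation. A 4′ halogen on the pendant phenyl ring would strengthen my suspicion, but cancellation is still an inference and the inhibitory site is unknown.

The quickest test is to apply the analogue, without flumazenil, to receptors lacking a functional diazepam site. Use your α and β subunits without γ2 or, better, α1(H101R) in rat numbering with β and γ2. Match GABA at about EC10 to EC20 for each receptor, and confirm that 1 µM diazepam does not potentiate. I would expect the analogue alone to inhibit, with flumazenil making no further difference.

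Then run 1 nM to 10 µM analogue on wild-type receptors, solubility permitting, with and without 3 µM flumazenil. Normalise the flumazenil curve to GABA plus flumazenil, and check that its plateau's confidence interval excludes 1. If the two potencies are well separated, the analogue alone should give a bell-shaped curve. High analogue concentrations will outcompete flumazenil, so repeat the top points with 10 µM, alongside its own control. Keep your long washes and bracket each test with GABA alone.

The other possibility is that the inhibitor is an impurity. Check the sample by LC-MS and NMR, and retest a repurified batch. Those methods can miss metals such as zinc, which strongly inhibits αβ receptors, another reason to prefer the mutant.

If the mutant shows no inhibition, try a structurally unrelated antagonist such as ZK 93426 on wild type to see whether the effect is peculiar to flumazenil. Meanwhile, don't classify this analogue as silent. Report it as "no net modulation alone; inhibition unmasked by flumazenil, consistent with opposing actions."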